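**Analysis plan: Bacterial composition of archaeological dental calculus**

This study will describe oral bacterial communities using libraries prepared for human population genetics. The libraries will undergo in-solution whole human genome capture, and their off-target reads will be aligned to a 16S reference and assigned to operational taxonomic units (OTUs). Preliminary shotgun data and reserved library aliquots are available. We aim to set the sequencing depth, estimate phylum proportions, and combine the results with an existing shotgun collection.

**Rationale.** Sequencing targets will be expressed in assigned reads. Carrying shotgun yields forward could leave us with half the intended data, because capture can lower the fraction of 16S alignments accepted during OTU picking. We will not treat a stable 16S proportion, human content below 1%, or increased human fragment length as evidence of preserved yield, since the loss can accompany all three.

**Initial budget.** Expected yield will be calculated as A = N × p × r. Here N denotes 16S reads in the captured library, p denotes the shotgun assignment rate, and r denotes the ratio of captured to shotgun assignment rates. We will initially set r to 0.5 and fund twice the shotgun depth. For illustration, a target of 1,800 with p = 0.3 requires 12,000 aligned reads instead of 6,000.

**Calibration.** The starting ratio is not well established across protocols, and it is untested for mitochondrial or SNP capture. Several libraries will therefore be sequenced both with and without enrichment. Both versions will receive identical trimming, alignment, and closed-reference picking at 97% identity. The 16S proportion and assignment rate will be reported separately, and the measured ratio will replace the default.

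**Quality control.** Deeper sequencing will be approved only after a review of duplication, which enrichment can increase greatly. Wherever assignment declines, unassigned reads will be screened for host sequence, low complexity, and chimeric structure. This screen is exploratory because the mechanism remains unknown.

**Comparison.** The rarefaction level will be fixed once assigned counts are available, and calibration pairs will be compared at that level. We anticipate similar phylum proportions, so a reduced assignment rate alone will not disqualify a library.

**Pooling.** Datasets will be combined at phylum level if the pairs agree. Lower ranks, diversity statistics, and functional profiles will be combined only after passing separate paired checks.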